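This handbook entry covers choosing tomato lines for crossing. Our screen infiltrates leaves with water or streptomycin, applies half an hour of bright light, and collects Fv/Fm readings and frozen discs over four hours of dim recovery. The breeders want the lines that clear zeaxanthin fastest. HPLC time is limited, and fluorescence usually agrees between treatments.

1. Rank lines on water-treated discs only. Streptomycin can indirectly slow the nuclear-encoded epoxidase, making a good line look sluggish.
2. Never substitute treated discs because Fv/Fm matches. Pigment recovery can lag without any fluorescence difference.
3. Score the decline from peak in 100 × (Z + 0.5A)/(V + A + Z), using zeaxanthin, antheraxanthin and violaxanthin, because this tracks epoxidation itself.
4. Run both treatments for a reference line, because evidence for the effect is limited. A shift of around ten points could reorder close candidates.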